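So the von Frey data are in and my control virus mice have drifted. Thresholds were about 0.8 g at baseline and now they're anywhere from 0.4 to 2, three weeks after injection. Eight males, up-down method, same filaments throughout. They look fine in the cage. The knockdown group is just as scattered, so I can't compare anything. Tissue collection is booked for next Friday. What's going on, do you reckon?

Most likely it's ordinary von Frey variability. That range is only about two filaments either side of baseline, and both groups scatter. Virus-related sensory neuron injury is less likely, though possible.

1. Check whether the tester, room, time of day or cage changes differed, and look for fighting.
2. Before Friday, retest blind on two or three days with one tester, after an hour's habituation. Test only resting mice, and include uninjected ones if available.
3. Average each mouse's log thresholds and compare changes from baseline. Values that bounce around suggest noise, while consistently shifted mice suggest a real change.

Keep the collection date, and save lumbar ganglia for expression, knockdown and ATF3 staining to check for injury. If the scatter persists, eight per group may be too few.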